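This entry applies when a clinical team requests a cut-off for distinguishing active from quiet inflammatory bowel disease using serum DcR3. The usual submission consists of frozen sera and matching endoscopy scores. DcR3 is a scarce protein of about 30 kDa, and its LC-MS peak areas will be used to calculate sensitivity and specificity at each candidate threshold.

1. Dilute 50 µL of serum with 50 µL of water, never buffer. Salt can make DcR3 precipitate alongside albumin, undermining any cut-off.
2. Omit urea, which may keep albumin dissolved. The solvent supplies partial unfolding.
3. Add 150 µL of acetonitrile to reach 60%, because 50% leaves more albumin.
4. Sonicate, centrifuge and dry the supernatant, which holds the small proteins.
5. Before fitting thresholds, blot both fractions and check precision and intact DcR3 recovery, because evidence for this separation is limited.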